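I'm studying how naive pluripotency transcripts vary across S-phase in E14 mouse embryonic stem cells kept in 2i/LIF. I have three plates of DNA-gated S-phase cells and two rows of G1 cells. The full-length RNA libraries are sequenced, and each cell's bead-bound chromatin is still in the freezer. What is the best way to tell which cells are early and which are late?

Most people would run CellCycleScoring, but expect its largest class to be G1, possibly over half your cells, simply because both scores are negative. Keep them. The occasional S calls tend to be early S, and the G2/M calls late S.

Instead, amplify and sequence that chromatin. Normalize binned counts to your G1 rows, call replicated bins with a two-state hidden Markov model, and compute the percentage replicated. Using cells between 10% and 90%, fit expression against that percentage with generalized additive models. Take your markers from those fits, since lists from other systems transfer badly.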